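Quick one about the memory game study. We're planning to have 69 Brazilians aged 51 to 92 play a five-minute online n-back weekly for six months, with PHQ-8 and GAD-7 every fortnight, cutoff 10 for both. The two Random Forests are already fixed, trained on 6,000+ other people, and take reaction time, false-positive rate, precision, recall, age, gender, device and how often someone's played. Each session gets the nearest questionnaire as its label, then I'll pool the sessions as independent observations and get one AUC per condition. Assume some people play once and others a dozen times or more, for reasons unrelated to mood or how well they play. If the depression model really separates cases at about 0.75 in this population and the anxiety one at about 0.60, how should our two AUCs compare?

I'll follow one session through. Someone's mood affects their play, which becomes a few features and then a score. The forests are fixed and were trained on other people, so they can't have memorised these participants. The score then gets the nearest questionnaire's label, usually from within a week. Both scales cover the previous two weeks, so I'd expect little to be lost there.

Next comes pooling, where the person's identity gets left behind. Could correlated sessions inflate the AUC? It measures how often a case session outranks a non-case session, so someone who plays twelve times simply gets more weight. To bias it appreciably, frequent players would have to be systematically easier or harder to classify. Since attendance is unrelated to mood or performance, I'd expect that weighting to add noise in either direction.

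What pooling does overstate is precision. If roughly 15 to 20 of the 69 people are cases and their status is fairly stable, I'd estimate a standard error of roughly 0.07 to 0.09 per AUC, however many sessions accumulate. That's enough to blur a 0.15 gap, but only occasionally to reverse it.

So I'd expect about 0.75 for depression and 0.60 for anxiety, with depression probably ahead and neither systematically inflated. I'd keep the pooled estimates and get intervals for both, and for their difference, by bootstrapping whole participants. The anxiety interval may well include 0.5, and the difference may not reach significance.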